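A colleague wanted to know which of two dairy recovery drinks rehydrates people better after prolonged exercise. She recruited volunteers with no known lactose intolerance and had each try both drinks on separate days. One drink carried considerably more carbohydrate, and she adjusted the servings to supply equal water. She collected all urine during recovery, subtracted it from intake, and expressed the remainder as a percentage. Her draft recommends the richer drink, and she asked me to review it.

The recommendation is premature, because her calculation counts stool water as retained. After hard exercise, even people who normally tolerate milk can malabsorb a concentrated drink. Unabsorbed sugar holds water in the bowel, and the resulting loss can cancel or reverse a urine saving. She should weigh stools after each drink and subtract their water too, trying 75% and 90% of stool mass, then compare drinks within each person. If the winner changes, the ranking is unresolved. Meanwhile, she should ask volunteers about bowel movements and label her percentages as upper bounds.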